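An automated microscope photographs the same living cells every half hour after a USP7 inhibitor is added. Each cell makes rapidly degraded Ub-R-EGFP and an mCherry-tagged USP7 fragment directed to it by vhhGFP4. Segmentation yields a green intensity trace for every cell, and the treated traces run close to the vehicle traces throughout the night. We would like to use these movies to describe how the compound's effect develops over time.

Let reporter abundance obey dG/dt = s − kG, with synthesis rate s and loss constant k. It settles at s/k, so complete inhibition eventually dims cells by the factor k(dead)/k(active). A tightly attached enzyme slows loss even when catalytically dead, more than nanobody alone does. The ratio then approaches one, flattening traces regardless of potency.

Therefore, put R35Q into vhhGFP4. Looser binding raises k(dead), while recruitment still keeps k(active) low. The supporting evidence covers few constructs, so image active and dead R35Q fusions at matched mCherry, confirm a wide gap, and then film the treatment again.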